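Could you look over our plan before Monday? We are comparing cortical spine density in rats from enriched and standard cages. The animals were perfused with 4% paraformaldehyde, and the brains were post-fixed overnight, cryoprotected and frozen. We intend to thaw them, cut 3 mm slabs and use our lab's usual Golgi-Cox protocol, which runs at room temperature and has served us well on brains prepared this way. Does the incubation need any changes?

Keep your room-temperature incubation. Temperature becomes a serious concern when brain has been frozen without fixation. That tissue digests itself on warming, probably faster than the stain penetrates, and is better impregnated in ice water for about a month. Your rats were perfused with paraformaldehyde before freezing, so the structure is stabilised and the digestive enzymes are largely inactivated. Cold has no established benefit for fixed tissue, and it would slow the filling of dendrites.

1. Code the brains, and put animals from both housing groups in every staining batch.
2. Impregnate in darkness for your usual time, with your usual solution changes.
3. Section a spare piece first, and confirm that branches and spines are well filled before removing the rest.
4. Choose neurons of the same type, region and layer, and sample dendrites of the same branch order.
5. Calculate spines per 100 µm as the spine count divided by the traced length in micrometres, multiplied by 100.

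Average the values within each rat, then compare the groups with the animal as the unit.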